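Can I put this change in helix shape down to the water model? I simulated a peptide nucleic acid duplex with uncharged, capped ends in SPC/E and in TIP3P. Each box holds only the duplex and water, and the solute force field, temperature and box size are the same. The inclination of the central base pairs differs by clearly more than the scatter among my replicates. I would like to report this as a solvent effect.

Yes, you can. The attribution gets difficult when changing water also changes the ion parameters. With RNA in potassium salt, for example, the K⁺ paired with SPC/E binds more and can raise inclination, so you would swap ion sets before crediting water. Your boxes contain no ions, which removes that explanation entirely. Report the difference in mean inclination, with its uncertainty from your replicates, as an effect of the water model under this solute force field. Establishing which model is more realistic would take a separate comparison with experiment.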